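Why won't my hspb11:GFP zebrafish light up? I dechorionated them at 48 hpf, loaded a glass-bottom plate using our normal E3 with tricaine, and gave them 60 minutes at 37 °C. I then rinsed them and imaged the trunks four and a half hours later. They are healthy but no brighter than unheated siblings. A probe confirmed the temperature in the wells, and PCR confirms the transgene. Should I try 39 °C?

Stay at 37 °C and leave the tricaine out of the loading medium. The likely trigger for this reporter is the burst of muscle activity that warming causes. Your embryos were anesthetized for exactly that period, which is enough to prevent induction. Rinsing afterward cannot recover it.

On the next clutch, run heated and unheated embryos in plain E3, alongside the same pair in your usual tricaine (roughly 640 μM). Use 20–30 for each condition. Make sure the warm, drug-free embryos have room to wriggle and actually do so. Keep your rinse and waiting time, and anesthetize that pair only when you reach the microscope.

Measure identically oriented trunks and calculate mean heated signal divided by mean unheated signal separately for each medium. A clear rise in plain E3 with a ratio around one in tricaine would identify your problem.

That would not prove the mechanism or exclude Hsf1. Whether stronger heat bypasses the block is also unestablished, so going hotter now would only add another unknown.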